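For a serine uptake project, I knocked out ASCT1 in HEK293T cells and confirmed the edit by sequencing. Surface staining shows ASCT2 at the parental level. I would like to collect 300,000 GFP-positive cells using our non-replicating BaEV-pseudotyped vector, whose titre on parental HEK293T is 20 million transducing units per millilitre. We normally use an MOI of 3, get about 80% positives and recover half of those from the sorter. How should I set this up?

Your usual protocol is appropriate. BaEV dosing goes badly wrong when human cells have lost ASCT2 and depend on ASCT1 alone, because the effective titre can then fall about a thousandfold. Your staining shows normal ASCT2, so the receptor responsible for most of the measured titre is still there. You can use that titre as it stands.

1. Work out the cell number. The number to sort is the required yield divided by the product of the positive fraction and recovery. Here, 300,000/(0.8 × 0.5) gives 750,000 cells. Transducing one million leaves room for handling losses, even before they divide.

2. Work out the vector volume. One million cells at an MOI of 3 need three million transducing units. At 20 million units per millilitre, that is 150 microlitres.

3. Seed the cells so that you have about one million, healthy and subconfluent, when you add the vector. Prepare an extra well without vector to set the fluorescence gate.

4. Thaw the stock, mix it gently into the medium and add it under your normal conditions and containment rules. Replace the medium the next day, as you would for the parental line.

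5. Allow about three days for GFP to appear, splitting the culture if it becomes crowded. Then make a single-cell suspension, filter it and add a viability dye.

6. Gate on live single cells and set the GFP boundary with the untreated well. Read the positive fraction from the first events, which should be near your usual value, and sort until you have enough for 300,000 recovered cells.

7. Count the collected cells and return them to complete medium before starting the uptake assays.

An ordinary margin is enough for this clone. Losing ASCT1 gives you no reason to change envelope, raise the dose or schedule a separate dose-finding experiment.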